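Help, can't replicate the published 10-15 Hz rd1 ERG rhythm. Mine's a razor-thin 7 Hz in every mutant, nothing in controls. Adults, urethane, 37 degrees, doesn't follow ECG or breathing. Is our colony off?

Your colony is probably fine, and urethane is the likeliest cause. It can slow the rd1 rhythm to about 7 to 8 Hz and sharpen the peak, probably by acting on the retinal circuit that generates it. Record a few age-matched mutants under ketamine/xylazine (87.5/10 mg/kg intraperitoneally) on the same rig, without benzodiazepines, which can suppress the rhythm. I'd expect a broader peak at 10 to 15 Hz, though the size of the shift is uncertain. If so, use that anaesthetic for the replication and keep the urethane data separate.

If it stays thin and slow, overlay the animals' spectra using 10 to 20-second windows, then consider these in order.

- If the peak is identical to within about 0.1 Hz, suspect equipment or aliasing. Clean controls only exclude this if they were recorded in the same sessions with the same gain and settings. Record a mutant and control back to back, switch off pumps and the heater briefly, and change the sampling rate, which should move an alias.
- If it varies between mice and drifts, it's probably retinal, perhaps with a cool eye lowering the frequency. The cornea can be well below core temperature, so warm it gently and match the paper's age and lighting.
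- If it's thin only after processing, check the raw spectrum for narrow filtering or a fit stuck at its minimum width.

To check for equipment artefact, keep recording after terminal overdose without touching the electrodes. Anything that persists is artefact. If it disappears, confirm a retinal origin in another mouse with intravitreal glutamate receptor blockers against vehicle. If those suppress it, report 7 Hz with your anaesthetic and conditions, and re-genotype only if the histology or flash ERG also looks wrong.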